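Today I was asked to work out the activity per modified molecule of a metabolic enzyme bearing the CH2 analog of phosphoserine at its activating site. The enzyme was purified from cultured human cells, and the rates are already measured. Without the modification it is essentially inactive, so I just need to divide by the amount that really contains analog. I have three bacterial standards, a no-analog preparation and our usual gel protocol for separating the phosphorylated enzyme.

I should use a short Phos-tag run and let serine and phosphoserine co-migrate. Despite its pKa, the analog can run far above both, and our longer protocol could smear it, shrinking my denominator and inflating the activity. I will start at 8%, 25 mA and 100–120 minutes, then blot the whole resolving gel. For the high, analog-dependent band, upper / (upper + lower) times total enzyme gives the amount to divide by. This behavior is only narrowly documented, so my standards must confirm the position.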